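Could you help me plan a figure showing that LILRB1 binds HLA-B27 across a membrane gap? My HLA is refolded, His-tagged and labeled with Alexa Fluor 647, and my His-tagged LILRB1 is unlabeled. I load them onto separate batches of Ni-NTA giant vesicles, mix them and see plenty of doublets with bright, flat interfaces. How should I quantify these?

Start by imaging the HLA-B27 vesicles with no LILRB1 present, at exactly the loading used for your figure. Refolded, labeled class I molecules can produce bright adhesive interfaces unaided, so your doublets could appear even with inactive receptor.

Alongside them, run LILRB1 alone with a lipid dye, CD2 alone as a protein that should stay uniform, and CD2 against CD58 as a known binding pair.

For each doublet, subtract background and divide the mean interface signal by the two free-membrane signals added together. A ratio of 1 means simple overlap, and a lipid dye should come out close to that. Use at least three preparations.

Next, repeat the mixture with the lipid dye only in the LILRB1 vesicles. Plot HLA–HLA and HLA–LILRB1 interfaces separately, next to the HLA-only baseline. Your claim should rest on enrichment in the mixed pairs.

Only one laboratory has described this self-binding, and your allele may behave differently, which the first sample will tell you. If you see it, avoid calling it native association, since dye, refolding or aggregates could be responsible.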